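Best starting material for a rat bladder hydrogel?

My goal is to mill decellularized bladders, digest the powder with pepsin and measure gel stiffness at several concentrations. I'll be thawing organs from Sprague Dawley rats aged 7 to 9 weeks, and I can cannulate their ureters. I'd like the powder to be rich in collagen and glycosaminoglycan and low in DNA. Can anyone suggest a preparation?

Thawed rat bladders end up with different compositions depending on how the detergent gets out. If they fill and empty by the urethra, expect a third to a half less collagen, a half to three quarters less glycosaminoglycan and two to three times the DNA, per wet weight, than if they drain through a severed apex. Your gel starts from whatever remains.

You're grinding them anyway, so remove the apex beforehand. Perfuse both ureters at a pump rate of 3 ml/min with 1% Triton X-100 (6 hours), deionized water (1 hour) and 1% SDS (2 hours), and wash thoroughly before drying.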